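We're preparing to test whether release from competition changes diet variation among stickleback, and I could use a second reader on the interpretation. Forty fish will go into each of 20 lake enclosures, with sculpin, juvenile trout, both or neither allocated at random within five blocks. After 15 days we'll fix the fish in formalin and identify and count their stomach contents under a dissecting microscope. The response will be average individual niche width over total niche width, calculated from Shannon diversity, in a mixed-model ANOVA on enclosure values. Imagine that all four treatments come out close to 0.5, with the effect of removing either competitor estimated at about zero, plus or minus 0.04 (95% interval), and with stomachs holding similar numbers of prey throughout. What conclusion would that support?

Let's write the ratio on the board first. Total niche width is the diversity within individuals plus the diversity between them, so 0.5 means that about half the total lies between fish. If release made fish more different from one another relative to the whole diet, the ratio would fall, and if they converged it would rise.

Could we be hiding a real change through stomach sampling? A stomach holds a limited, often clumped sample of prey, which makes individuals look narrower and more distinct than they are. For that to cancel a treatment effect, the bias would have to shift between treatments by a matching amount in the opposite direction. With similar prey counts throughout, that is unlikely. Shared sampling noise can soften differences somewhat, and we shouldn't read 0.5 itself as proof of lasting specialisation, but the comparison remains fair.

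Next, we should ask what a ratio leaves out. If individual and total widths both grew by a fifth, we would still get 0.5. That would be a real niche expansion, but the share of variation lying between individuals, which is what we chose to test, would truly be unchanged. Reporting the two widths and their difference alongside the ratio will show whether this happened.

So we would have an informative null result. Removing sculpin or trout caused little or no change in relative diet variation among stickleback over 15 days in these enclosures, as measured from stomach contents. The interval argues against average effects larger than about 0.04, or 8% of the observed ratio, which says considerably more than a merely nonsignificant test. We should keep the claim to that measure and timescale, since it doesn't establish that diets stayed the same or that the fish weren't competing.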